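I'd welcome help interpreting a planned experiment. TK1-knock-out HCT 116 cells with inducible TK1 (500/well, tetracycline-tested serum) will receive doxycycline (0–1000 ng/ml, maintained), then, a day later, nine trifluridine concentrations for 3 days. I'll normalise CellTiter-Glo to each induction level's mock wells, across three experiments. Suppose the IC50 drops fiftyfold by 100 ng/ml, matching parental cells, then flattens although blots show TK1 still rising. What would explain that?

Trifluridine is a prodrug. TK1 converts it to the monophosphate, which inhibits thymidylate synthase and is phosphorylated further to the triphosphate that enters DNA. Without TK1, that first step severely restricts activation, so restoring even modest amounts of enzyme should lower the IC50 steeply.

As TK1 rises, control passes to other steps. These could include uptake through nucleoside transporters, onward phosphorylation by thymidylate kinase, or incorporation into DNA during S phase. Feedback inhibition of TK1 by dTTP may also restrain flux. A blot measures protein abundance, so the band can keep strengthening without any more drug reaching DNA.

Could doxycycline itself be producing the trend? It can impair mitochondrial translation and slow growth, but mainly at around 1 μg/ml and above. Your shift is complete at a tenth of that, and normalising to each induction level's mock wells removes simple effects on cell number or ATP. To explain the result, doxycycline would have to sensitise cells fiftyfold at low doses, happen to stop at the parental IC50, and then do nothing more over a further tenfold increase. Mild growth slowing at the top dose might nudge that IC50, but it would be unlikely to cancel continued sensitisation neatly across the plateau. Doxycycline is not a credible explanation for either part of the curve.

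The return to parental sensitivity is what you would expect if TK1 loss caused the resistance and parental cells already have enough enzyme for a near-maximal response. These data do not identify which other step takes over.

The explanation is a saturating rescue. TK1 limits trifluridine activation at low expression, but by 100 ng/ml doxycycline there is enough to restore full sensitivity, and further TK1 adds nothing because another step has become limiting.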